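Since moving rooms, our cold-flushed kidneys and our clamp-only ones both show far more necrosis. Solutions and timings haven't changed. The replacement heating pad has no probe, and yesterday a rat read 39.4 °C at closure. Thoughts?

The new pad is very likely overheating them. Ischemic kidney injury is steeply temperature dependent, and 39.4 °C is enough to worsen both groups, since flushed kidneys rewarm quickly.

Use a feedback-controlled pad with a rectal probe and hold 36.5 to 37.5 °C, logging it from induction to waking. Until that arrives, use a separate thermometer and adjust the pad by hand, with a towel under the rat. Check for hot spots, nearby lamps and an overheated recovery cage too.

Three or four clamp-only rats at 37 °C should show your old 24-hour creatinine and histology. If they don't, check the new room's vaporizer and water access, because deep anesthesia and dehydration both reduce renal perfusion. Flag the animals done since the move and analyze them separately.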